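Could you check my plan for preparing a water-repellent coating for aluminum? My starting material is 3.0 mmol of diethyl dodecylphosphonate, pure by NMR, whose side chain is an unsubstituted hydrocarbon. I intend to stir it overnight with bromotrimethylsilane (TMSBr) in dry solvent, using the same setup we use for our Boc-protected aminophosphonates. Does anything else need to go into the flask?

TMSBr alone is the standard choice, and its weakness is that the released ethyl bromide can alkylate an amine unmasked in the same pot, even without base. That is why Boc-protected aminophosphonates may need 3-mercaptopropyl silica with triethylamine. Your hydrocarbon chain has no amine or other nucleophilic group, so proceed without additives. Add about 12 mmol of TMSBr under nitrogen at 0 °C, stir at room temperature until cleavage is complete, and evaporate. Hydrolyze in aqueous methanol for an hour, dry, and confirm by NMR that the O-ethyl signals are gone.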